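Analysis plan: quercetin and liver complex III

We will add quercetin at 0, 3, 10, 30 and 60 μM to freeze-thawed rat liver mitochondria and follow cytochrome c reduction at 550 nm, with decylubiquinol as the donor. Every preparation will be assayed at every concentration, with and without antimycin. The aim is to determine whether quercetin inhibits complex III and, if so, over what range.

A quick curve of antimycin-sensitive activity could label quercetin an inhibitor when only the blank has changed. Subtraction assumes that background runs equally fast with the enzyme working or blocked. A redox-active flavonol can compete for the substrates and break that assumption, even in dose-matched blanks.

We will therefore establish which rate moved. For each preparation and dose, we will retain the initial total rate T, the rate with antimycin B, and S = T − B. The main figure will show all three in identical absolute units. Changes from each preparation's vehicle, related by ΔS = ΔT − ΔB, will carry confidence intervals across preparations.

Falling T with stable B will support inhibition. Rising B with steady T will suggest interference, provided the interval for ΔT is narrow. If T falls and B rises, both may contribute.

Any rise in B will prompt mitochondria-free tests of quercetin with each substrate and with both, plus oxygen consumption measurements before any claim about catalysis. If B is stable and enzyme-free controls show no effect, ordinary subtraction will suffice.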